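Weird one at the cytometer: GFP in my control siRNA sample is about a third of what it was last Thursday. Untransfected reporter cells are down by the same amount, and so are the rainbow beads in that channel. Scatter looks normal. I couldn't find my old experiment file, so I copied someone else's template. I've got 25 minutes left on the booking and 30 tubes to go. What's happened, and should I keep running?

The copied template almost certainly has a lower GFP detector voltage or gain. Beads don't respond to transfection, so an equal drop in beads and cells points to the measurement.

Spend two minutes on this, then keep running:

- Check that the template uses the same GFP detector and parameter (area or height).
- Run the beads and raise the voltage until their peak matches Thursday's. If you have an exported FCS file handy, the old voltage is usually in its metadata.
- Confirm that your brightest cells are on scale, then run everything at that setting, including any tubes already recorded. If you use other colours, compensation will need redoing.

If the voltage already matches Thursday's, suspect a swapped filter, then laser power or alignment, and tell the facility. Carry on provided the reporter cells remain well clear of GFP-negative cells, and compare only with today's controls. If they overlap, keep the tubes on ice in the dark and find another slot today.

You'll have about 40 seconds per tube including changeover, so collect 5,000 to 10,000 cells each, with controls and key samples first. Record the beads and save your own template before logging off.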